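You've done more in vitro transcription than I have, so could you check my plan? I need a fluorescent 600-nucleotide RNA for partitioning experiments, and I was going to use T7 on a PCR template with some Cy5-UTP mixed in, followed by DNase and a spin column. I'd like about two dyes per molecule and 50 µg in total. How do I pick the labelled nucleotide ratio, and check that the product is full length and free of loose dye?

Your plan is sound, and I'd start with Cy5-UTP at about 3% of total UTP. With roughly 150 uridines, two dyes means 1.3% substitution, but T7 prefers unmodified UTP. Run 10 µL pilots at 1.5, 3 and 6%, then interpolate.

Use about 4 mM of each nucleotide, 25 mM magnesium and 25 to 50 ng/µL of single-band template for 2 to 4 hours at 37 °C. A 100 µL reaction should comfortably give 50 µg. Check your column's capacity, since some hold only 10 µg.

Calculate labelling using 250,000 per molar per centimetre for Cy5 at 650 nm, and 40 µg/mL per A260 unit for the RNA (about 195 kDa). Two dyes per molecule gives an A650/A260 near 0.10. About 14% of molecules will be unlabelled, which is normal.

Run a denaturing 4 to 5% urea gel with an RNA ladder, keeping the front on the gel. Scan for Cy5 before staining, and omit blue tracking dyes, which fluoresce in that channel. You want one band at 600 nucleotides and nothing where a Cy5-UTP control runs. Loose dye inflates the labelling estimate and flattens partitioning, so remove any with a second column or lithium chloride precipitation. Gel purify if shorter products are substantial.

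Store aliquots dark at −80 °C, and check that partitioning holds when you dilute with unlabelled RNA.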